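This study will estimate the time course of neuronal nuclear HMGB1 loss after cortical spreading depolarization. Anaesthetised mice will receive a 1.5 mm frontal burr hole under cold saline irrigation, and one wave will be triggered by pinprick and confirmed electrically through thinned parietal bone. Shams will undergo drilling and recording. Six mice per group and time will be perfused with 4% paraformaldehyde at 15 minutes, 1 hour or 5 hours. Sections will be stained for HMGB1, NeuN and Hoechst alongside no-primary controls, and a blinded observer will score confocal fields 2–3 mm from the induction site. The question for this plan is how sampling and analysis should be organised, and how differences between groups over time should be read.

I first notice that stimulated mice differ from shams in two ways: they have a wave and a pinprick. Could the wound explain nuclear HMGB1 loss? Damaged cells certainly lose it, but a fine prick injures tissue over roughly a few hundred micrometres. That injury would have to extend about ten times farther to reach the scored fields. HMGB1 diffusing from the wound would be greatly diluted, and the readout is loss from each neuron's own nucleus. The wave, travelling at roughly 3 mm per minute, reaches those neurons at full strength within about a minute. I find it much the likelier cause.

I also wonder whether drilling or anaesthesia could alter staining, particularly by five hours. Cold irrigation limits heat injury, and time-matched shams share these exposures. An accidental wave in a sham would shrink the difference, but it should be uncommon with careful drilling, and any occurring during recording would be seen.

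I would therefore run the plan, timing perfusion from the confirmed wave and matching anaesthetic duration. I would sample predefined ipsilateral fields at matched distances and layers, identify neurons by NeuN and Hoechst before viewing HMGB1, and apply one threshold for nuclear positivity. Each mouse would contribute one percentage of HMGB1-negative neurons to a model of treatment, time and their interaction, with the stimulated-minus-sham difference and its confidence interval reported at each time. I would read excess loss as an effect of spreading depolarization. A difference at 15 minutes indicates rapid onset, a widening gap indicates continuing loss, and a narrowing gap with stable neuronal density suggests nuclear replenishment. Since each time uses different mice, these points bracket a population time course without locating its exact peak.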